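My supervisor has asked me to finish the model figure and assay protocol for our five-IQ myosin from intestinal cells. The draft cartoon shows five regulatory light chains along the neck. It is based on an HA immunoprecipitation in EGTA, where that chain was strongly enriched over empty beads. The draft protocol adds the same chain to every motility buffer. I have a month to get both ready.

What supports drawing five? I only know that this chain outlasted the washes, and one tight site would explain that. Most of the working neck might carry calmodulin in EGTA without any surviving our immunoprecipitation.

I need matched pulldowns in 1 mM EGTA and 1 mM calcium, with IQ-deleted myosin replacing empty beads. Calcium might bring calmodulin into view, though I'll test it either way.

Most of my month should go to add-backs. I'll make motor with both chains, keeping calmodulin around during purification. Then I'll record gliding in EGTA with nothing added, with calmodulin rising to 10 µM, with increasing regulatory chain, and with both. I mustn't skip the mixtures, since regulatory chain could help slightly alone yet slow a calmodulin-supplied motor. If that happens, I'll replace it in our buffers with saturating calmodulin and let coexpression provide the tight binder.

Even top speed won't settle the cartoon, because an all-calmodulin neck might run equally well. The sites stay unlabeled until I have motif mapping, a chain ratio, a total mass and evidence of IQ-dependent recruitment in cells.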